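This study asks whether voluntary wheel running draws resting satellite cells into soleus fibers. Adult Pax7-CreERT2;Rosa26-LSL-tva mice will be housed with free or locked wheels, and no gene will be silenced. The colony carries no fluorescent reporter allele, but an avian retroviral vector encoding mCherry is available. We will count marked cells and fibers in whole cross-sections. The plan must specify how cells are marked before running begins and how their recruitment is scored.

Labeling. Beginning three days after tamoxifen, mice will receive concentrated RCASBP(A)-mCherry through the tail vein once daily for three days. Although the vector favors dividing cells, repeated systemic dosing can give countable labeling in intact muscle. Injuring the soleus to improve uptake would recruit satellite cells in both groups and obscure any effect of running.

Feasibility. Support for this route is limited, results differ among laboratories, and its use for exercise needs validation. A pilot will measure the labeled share of soleus Pax7+ cells to set the dose and section count. It will include TVA-negative animals for background and EdU during dosing to detect preferential labeling of cycling cells.

Scoring. Wheels will be unlocked once a 72-hour subset shows unlabeled fibers. Three weeks after dosing, muscles will be fixed at collection and imaged for mCherry and laminin with Pax7 or MyoD. For each mouse, we will divide mCherry+ fibers by mCherry+ single cells and calculate the marker-positive fractions of those cells.

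Interpretation. Labeled cells in sedentary mice should exceed 95% Pax7+ and stay below 5% MyoD+. More MyoD and a higher fiber ratio in runners will indicate recruitment within the labeled population.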